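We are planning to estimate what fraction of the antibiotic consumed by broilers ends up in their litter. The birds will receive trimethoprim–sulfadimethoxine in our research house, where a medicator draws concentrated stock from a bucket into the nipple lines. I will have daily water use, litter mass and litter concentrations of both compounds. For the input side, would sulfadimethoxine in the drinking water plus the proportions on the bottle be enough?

You need trimethoprim measured at the nipples as well. A medicator can deliver sulfadimethoxine at roughly full strength with only a small share of the accompanying trimethoprim. If that happened, the bottle's proportions could inflate your input tenfold or more, and drug the birds never drank would appear to have been metabolised or degraded.

This behaviour is known from one product in a watering system for lambs, so treat it as a risk to test in poultry. It probably reflects precipitation, although retention on pipes or biofilm is not ruled out.

Collect from several nipples along the lines before each daily bucket change, then after 1, 4, 8 and 12 hours, reading the meter each time. Check both compounds against their targets. For each, add up measured concentration times water consumed, allowing for spillage. Keep collecting after treatment, as trimethoprim may linger for days.

In weaned lambs, poor oral availability makes dropping trimethoprim reasonable, but that argument should not be carried over to chickens. Keep both compounds, and calculate each litter fraction from its own measured input.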